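Sorting cancer cell lines into sensitive and resistant sounds easy: add drug, wait, count. With an inhibitor of the enzyme MTAP, one line responds by day six while others look untouched. By day twelve those can be highly sensitive too, having possibly compensated at first with extra enzyme.

Or take screening bacteria for a few cells that withstand meropenem. With strains making OXA-48-like enzymes, the routine overnight reading can show nothing growing near the antibiotic disk. Give the same plate 40 hours, and slow survivors may appear.

Both times, a schedule built around prompt performers turns "not yet" into "cannot".

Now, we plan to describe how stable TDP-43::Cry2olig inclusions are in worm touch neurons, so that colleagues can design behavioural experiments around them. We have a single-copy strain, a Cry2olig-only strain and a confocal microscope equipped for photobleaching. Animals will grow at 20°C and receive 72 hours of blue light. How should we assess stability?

Most of you would wait until the control clusters regain mobility, bleach an inclusion, and watch for a minute. But then the control is your day-six cell line, dictating when everyone gets judged, and the flat trace is your empty overnight zone. You would tell your colleagues that the inclusions are permanent, and they might spend days testing animals that had lost them.

In fact, these inclusions can show no fluorescence recovery after six hours in darkness and dissolve at around twelve, with the signal eventually mainly nuclear again. That isn't everyone's experience, so measure the lifetime yourselves. Image both strains at lights-off and at 1, 6, 12, 16 and 24 hours. Unlike the bacterial plate, a worm shouldn't be reread, because blue imaging light can reactivate Cry2olig. Use new animals each time, count along 20 micrometers of neurite, and subtract counts from age-matched unilluminated worms. Then tell your colleagues to finish while that difference remains near its lights-off value.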